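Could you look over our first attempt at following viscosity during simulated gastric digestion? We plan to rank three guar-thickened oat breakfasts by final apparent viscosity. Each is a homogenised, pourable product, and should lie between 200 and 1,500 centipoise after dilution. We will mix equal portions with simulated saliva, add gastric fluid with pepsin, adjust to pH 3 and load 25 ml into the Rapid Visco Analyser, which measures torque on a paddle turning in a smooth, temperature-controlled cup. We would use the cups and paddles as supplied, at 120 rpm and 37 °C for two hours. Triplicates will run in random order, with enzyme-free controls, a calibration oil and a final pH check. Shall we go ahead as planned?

The Rapid Visco Analyser was developed for starch pastes, usually fairly thick, near neutral and run for minutes. Your samples are thinner, acidic and in there for two hours, so those are the differences to think through.

Too little torque would be a problem for a watery digest, but 200 to 1,500 centipoise after dilution should be measurable at 120 rpm, and the calibration oil checks the response. Slip against the smooth cup or a paddle cutting a channel would worry me with stiff porridge or lumps. Your products are homogenised and pourable, and stirring together with the guar should limit settling, so I would drop that concern.

The acid deserves a closer look, because I know the standard cups are aluminium. Corrosion could consume acid and release ions that cross-link a charged thickener such as alginate or pectin. However, attack should be slow at pH 3 and 37 °C, oat protein provides some buffering, and both guar and oat β-glucan are neutral polymers. I see no convincing route from a trace of aluminium to a changed ranking, and your final pH check would reveal appreciable acid consumption. Acid hydrolysis of guar should also be slight under such mild conditions, as should evaporation at that temperature.

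That leaves the meaning of the number. Guar is shear-thinning, and the paddle does not impose one uniform shear rate, so the readings belong to this geometry and speed. But you are asking for a ranking by apparent viscosity under identical conditions, which is just what it provides. Pepsin works at pH 3, although it digests neither polysaccharide, so fairly flat traces resembling the enzyme-free controls would be a plausible result and would still give you the ranking. Randomised triplicates will show whether the gaps exceed the variation between runs.

I am fairly confident that none of these differences undermines your comparison. Yes, go ahead as planned, with the cups and paddles as supplied.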